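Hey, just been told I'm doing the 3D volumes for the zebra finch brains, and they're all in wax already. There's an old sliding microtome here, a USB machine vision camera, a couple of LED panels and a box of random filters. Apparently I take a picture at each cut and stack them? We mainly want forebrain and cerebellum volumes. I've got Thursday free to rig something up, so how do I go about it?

Yes, you photograph the block after each cut, outline each region, and multiply the summed areas by the spacing. Spend Thursday on a spare block, mainly on lighting, because buried tissue shows through wax and inflates outlines.

Mount the camera rigidly over a repeatable stopping position, with a field about 25 mm wide. Try straight down with diffuse light first. If buried tissue shows, put the camera and one panel on opposite sides, about 55° from vertical, so the wax reflects like a mirror and exposed tissue looks dull. If you have a linear polarizer, turn it for the brightest reflection. Exact mirror alignment can leave internal anatomy faint under knife marks, so try shifting just the panel a few degrees, keeping the best contrast you can get before buried tissue reappears. Stop down to about f/8, block room light, lock the panel position, focus, exposure and gain, and save TIFFs.

Photograph millimeter graph paper on the face for scale and perspective correction. Cut at 10 µm and shoot every fifth cut, logging any misses. Align the stack in Fiji, then trace 15 to 20 evenly spaced levels per region from a random start, which is plenty for volumes. For 3D models, interpolate between tracings in 3D Slicer.

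Save a section every 200 µm for Nissl staining in case boundaries are unclear, and agree beforehand where forebrain ends. Wax processing shrinks brains substantially, so compare only similarly processed ones. Take your spare all the way to a volume before cutting a real specimen.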